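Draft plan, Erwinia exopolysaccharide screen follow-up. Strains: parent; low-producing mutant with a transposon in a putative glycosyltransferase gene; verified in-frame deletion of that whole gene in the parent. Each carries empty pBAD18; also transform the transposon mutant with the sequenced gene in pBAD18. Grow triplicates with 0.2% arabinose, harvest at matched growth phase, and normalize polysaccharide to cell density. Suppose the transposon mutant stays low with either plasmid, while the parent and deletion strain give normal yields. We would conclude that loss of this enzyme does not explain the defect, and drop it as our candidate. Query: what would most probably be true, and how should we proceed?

Failed complementation alone would be weak evidence, because expression from pBAD18 could be inadequate or excessive in this host. The deletion result does not depend on that expression, however. A strain lacking the entire gene makes normal polysaccharide with the same vector, inducer and growth phase, so losing the enzyme is insufficient to cause the defect under these conditions.

Arabinose could alter polysaccharide production by serving as a carbon source, but the transposon mutant remains low in that medium, so the assay still detects the phenotype. A suppressor could conceal a defect in the deletion strain, but this requires an extra event for which there is no evidence. Redundancy with another glycosyltransferase could explain the normal deletion, yet it should equally protect a simple insertion knockout.

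The question then becomes what the insertion does that the deletion does not. Glycosyltransferase genes often lie in operons with other polysaccharide synthesis and export genes. A transposon can reduce transcription of those downstream genes, whereas an in-frame deletion usually preserves it, and supplying the interrupted gene would repair nothing. That fits every proposed result. An unrelated mutation or second insertion also fits. An interfering truncated protein is possible, but it requires a stable fragment with a particular activity and is less likely.

The most probable explanation is therefore a polar effect on a downstream gene, with moderate confidence until the gene arrangement is known. Dropping the enzyme as the candidate is well justified. Next, move the insertion into a clean parent background to establish whether the defect follows it. If it does, complement with the downstream genes to identify the one responsible. If it does not, sequence the original mutant to find the other lesion.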